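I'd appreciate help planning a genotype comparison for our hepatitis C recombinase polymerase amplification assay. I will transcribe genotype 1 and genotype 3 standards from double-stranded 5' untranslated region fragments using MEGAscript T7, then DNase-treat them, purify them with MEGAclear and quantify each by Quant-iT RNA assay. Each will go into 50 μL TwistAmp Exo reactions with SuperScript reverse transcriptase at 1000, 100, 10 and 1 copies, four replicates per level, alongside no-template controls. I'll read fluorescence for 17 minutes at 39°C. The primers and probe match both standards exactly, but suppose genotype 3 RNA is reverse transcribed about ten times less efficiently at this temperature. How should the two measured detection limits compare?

If this comparison wrongly showed equal sensitivity despite clean no-template controls, the step to suspect would be DNase treatment. Surviving template DNA can pass through MEGAclear, goes essentially unreported by the RNA assay and amplifies without reverse transcription. It could therefore make genotype 3 RNA look easier to detect than it is.

The amount required makes this unlikely. Suppose, for illustration, that 10% of genotype 1 molecules and 1% of genotype 3 molecules yield amplifiable cDNA. DNA would need to approach one copy per hundred transcripts to narrow the gap appreciably. A productive MEGAscript reaction makes roughly hundreds of transcripts per template, and digestion should then remove about 99% or more of the DNA. That leaves roughly one template per ten thousand transcripts or fewer, or at most about 0.1 DNA copy in the 1000-copy reaction. The DNA is diluted out well before the RNA becomes undetectable. Masking would require poor transcription together with failed digestion, or extremely inefficient reverse transcription. A 1000-copy reaction without reverse transcriptase would check this.

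The genotype 3 detection limit should therefore be about ten times higher, or one dilution step worse. Once cDNA exists, the matched primers and probe treat both targets similarly, and amplification cannot rescue a tube in which none was made. If genotype 1 is consistently detected at 10 or 100 copies, genotype 3 should need about 100 or 1000, respectively, with later onset at equal input. Tenfold spacing will resolve that ratio only approximately.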